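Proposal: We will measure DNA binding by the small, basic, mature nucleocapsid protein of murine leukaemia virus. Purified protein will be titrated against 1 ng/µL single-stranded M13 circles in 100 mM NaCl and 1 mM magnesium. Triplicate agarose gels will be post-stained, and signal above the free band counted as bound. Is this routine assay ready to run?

Review: The probe is a long, slack strand, and its partner may be able to hold several stretches of it at once. Such contacts can contract a molecule so much that it travels faster through a gel, despite its load. If this protein contracts M13, your rule would miss those complexes and underestimate binding.

HIV-1 NCp7 does behave this way. Near saturation, with magnesium, it sends dilute circles ahead of free DNA, while smears and well signal arise from subsequent aggregation. For your protein this is only a suspicion, since even NCp7's own precursor retards DNA.

Please run a pilot before the triplicates. Your DNA is about 3 µM in nucleotides, so zero to 1 µM protein will span NCp7's optimum of one per 8–10 nucleotides, though your threshold may differ. Use a 25 cm, 1% gel in 0.5× TBE at 3 V/cm for 17–18 hours. Inspect both sides of the free band, noting any linear contaminant in the control. Repeat smeared reactions with both partners diluted. If a fast band appears, confirm individual compact particles by atomic force microscopy, and count it as bound.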